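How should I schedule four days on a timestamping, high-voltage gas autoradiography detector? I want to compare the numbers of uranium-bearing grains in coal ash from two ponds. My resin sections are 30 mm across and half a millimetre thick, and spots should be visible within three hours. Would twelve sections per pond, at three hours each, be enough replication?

Before choosing a sample size, consider that you're treating every spot as a grain. Where two processes yield one appearance, more replicates only make the mixed total more precise. Microscopists face this with round mitochondria, which become less circular when they fuse, but can also do so when they fragment, probably by budding.

In sections thicker than roughly 100 µm, air pockets can imitate weak grains, probably through discharge. I'd suspect this in ash, where the pond that embeds less well could seem to have more grains. Neither spectra nor moving the sample reliably reveals it.

Schedule runs long enough to show how each spot develops. Grains count steadily, dust and electronic artifacts tend to fade, and pockets tend to rise for 4–10 hours before flattening, which three hours won't capture. Start with two sections per pond at about a day each, plot each spot in about 25 time bins, and use the numbers of steady spots to plan further replicates.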